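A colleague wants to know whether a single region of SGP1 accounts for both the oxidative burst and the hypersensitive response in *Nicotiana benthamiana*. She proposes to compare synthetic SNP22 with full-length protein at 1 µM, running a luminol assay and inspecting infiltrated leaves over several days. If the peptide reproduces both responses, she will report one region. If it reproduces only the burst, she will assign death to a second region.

The detail that stands out is that SNP22 will be tested only as a free peptide. In that form it gives a burst without obvious death, but the same residues cause visible death as a His-tagged maltose-binding protein fusion. Her rule would point to a second region even though no further SGP1 residues are needed.

She should extend the peptide treatment to 1, 10 and 50 µM, sharing leaves with full-length protein and an inactive peptide in equal solvent. If it still does not kill, the essential addition is the exact SNP22 fusion at 1 µM, next to identically purified carrier. Killing by the fusion would not prove that the segment can kill unaided.

Alanine substitutions in both formats, confirmed in whole SGP1, then address her real question. Largely the same residues are needed for both responses, and either I25A or W44A removes both from the full-length protein.

I recommend dropping the second-region rule. If only the fusion kills, she should map death with fusions and the burst with peptides.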